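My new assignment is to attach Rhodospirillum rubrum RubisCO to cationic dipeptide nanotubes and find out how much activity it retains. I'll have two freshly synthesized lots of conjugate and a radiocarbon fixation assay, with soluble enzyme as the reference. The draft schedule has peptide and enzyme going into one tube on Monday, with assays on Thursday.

Monday's mixture worries me. Some of these conjugates inhibit bacterial RubisCO in their fresh, unassembled state, so I'd risk low, inconsistent numbers. Loading isolated nanotubes reliably preserves more.

Why the difference? Free monomer is the best guess, but trifluoroacetic acid carried over from synthesis could also explain it. The cause remains unsettled. A peptide-free blank with matching acid content and pH would help: if it spared the enzyme while fresh peptide inhibited, that would implicate the peptide, without showing how it acts. My procedure wouldn't change, because isolating the tubes works under either explanation.

So Monday's tube gets only 15 mM peptide in 50 mM Bicine-NaOH, 10 mM magnesium chloride, pH 8.0, sonicated for 15 seconds and left on the bench. On Thursday I'll pellet it (418,000 g, one hour, 4 °C), replace the liquid, and combine 0.8 mg/mL scaffold with 1 mg/mL RubisCO. After 18 hours at 4 °C, I'll pellet and resuspend, expecting half to four-fifths of the soluble activity. I'm moving the assays to Friday.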